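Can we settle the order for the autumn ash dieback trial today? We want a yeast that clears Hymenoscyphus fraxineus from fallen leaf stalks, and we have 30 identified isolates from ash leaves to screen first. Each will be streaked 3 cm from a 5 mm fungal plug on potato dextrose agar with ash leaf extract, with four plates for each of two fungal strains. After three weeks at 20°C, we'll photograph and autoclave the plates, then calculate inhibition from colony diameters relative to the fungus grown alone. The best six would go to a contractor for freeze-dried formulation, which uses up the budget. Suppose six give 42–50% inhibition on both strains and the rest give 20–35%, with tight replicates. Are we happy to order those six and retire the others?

Tight replicates and agreement between two fungal strains would make chance an unlikely explanation for the gap between 35% and 42%. Slow growth of H. fraxineus is reasonably covered by the leaf extract and three weeks at 20°C. Colony diameter can understate inhibition on the side facing the streak, but with identical geometry throughout, that should mostly compress the differences. The six would probably be the best inhibitors on these plates.

The difficulty is what that ranking means in leaf litter. Dual culture suits the search for organisms that hold back advancing hyphae on rich medium, and a 3 cm gap favours those that act through diffusible or volatile compounds. In a fallen stalk, the fungus is already established inside the tissue, where it forms a protective melanised layer and overwinters. Clearing it requires killing or displacing existing mycelium in cold, comparatively poor conditions. A colony inhibited by 50% has still grown, and it may be entirely viable. Photographs cannot show whether any of it has died, and autoclaving removes the chance to find out.

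The ranking could still serve if inhibition at a distance reliably tracked the ability to clear tissue, but nothing here establishes that. A yeast scoring 25% might colonise stalks well or damage hyphae on contact, while one scoring 50% might merely deplete sugar or acidify the agar. Their origin on ash leaves is encouraging, but it applies to all 30. There is therefore a real risk of spending the whole budget on yeasts that only slow growth while discarding a more useful one.

The order should wait, and all 30 isolates should be kept for a small test on naturally infected stalks. Apply each yeast at autumn temperatures for perhaps four to six weeks, then surface sterilise the stalks and plate internal segments, comparing recovery of live H. fraxineus with that from untreated stalks. Starting now, alongside the plates, would limit the delay. Whether any isolate will pass is uncertain, but confidence is high that the inhibition figures alone cannot justify the purchase. Formulate only those that reduce survival of the fungus in stalks.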